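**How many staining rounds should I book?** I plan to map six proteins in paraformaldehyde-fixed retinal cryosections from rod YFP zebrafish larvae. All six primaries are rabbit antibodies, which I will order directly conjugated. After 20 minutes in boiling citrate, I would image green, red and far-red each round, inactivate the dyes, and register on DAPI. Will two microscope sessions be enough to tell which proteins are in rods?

**Best answer.** Most people would worry about six primaries from one host, but direct conjugates leave no secondary to cross-react.

I'd look instead at your assumption that processing gives you an empty background. A small detectable feature can persist when much else is ruined. Antibodies to one sugar-bearing lipid, for instance, unexpectedly light up protein blots, probably because similar sugars on proteins make it through the gel and transfer.

Your possible survivor is YFP. It would show up in both rounds, so both green targets would seem to be in rods, whether or not either is.

Rod YFP can stay bright after a citrate boil that quenches GFP, and after lithium borohydride under bright light. The cause isn't known and other labs' experience is mixed, so check before ordering. Photograph unstained sections before and after your exact retrieval and inactivation, at the staining exposure, with a treated non-transgenic sibling for comparison.

Unless YFP reaches background, reserve green throughout and book three rounds of two targets. Image after each inactivation too, since Alexa Fluor 555 can resist borohydride and need 20–30 minutes in citrate at 60°C. Cut back to two sessions only if your treated rods prove dark, or if you stain non-transgenic siblings instead.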